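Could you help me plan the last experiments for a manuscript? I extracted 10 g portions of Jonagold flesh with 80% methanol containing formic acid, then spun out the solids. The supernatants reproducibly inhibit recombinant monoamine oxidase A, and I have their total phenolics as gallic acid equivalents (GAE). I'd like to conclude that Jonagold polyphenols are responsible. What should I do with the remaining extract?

Use it to find out whether protein contributes. Apple's thaumatin-like protein is unusually stable and can remain in your supernatant at a few tenths of a milligram per gram of flesh. That fraction inhibits monoamine oxidase A, so more crude curves cannot establish your claim.

Start with reducing 15% SDS-PAGE, using extract from 20–35 mg of flesh per lane and sample buffer as the control. Look for Coomassie staining near 33 kDa. Do check, because the evidence rests on a single cultivar.

Next, pass 1 mL through a 120 mL Superdex 75 column in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl, at 1 mL/min. Watch 280 nm for protein around 0.6 column volumes and polyphenols around 0.9 and 1.3. Recover the stickiest material with 1 mL of 1 M NaOH, neutralising straight away.

Once the polyphenol pools are clean by gel, redo their GAE. Assay them alongside the protein and crude extract with matched blanks, and base your conclusion on those pools. Report the protein fraction in protein units, noting that it might carry bound polyphenols.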